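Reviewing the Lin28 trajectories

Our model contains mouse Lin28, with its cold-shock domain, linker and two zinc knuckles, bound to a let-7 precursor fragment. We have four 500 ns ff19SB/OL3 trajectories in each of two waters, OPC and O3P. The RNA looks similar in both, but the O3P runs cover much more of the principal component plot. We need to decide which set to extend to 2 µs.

The linker and zinc knuckles are just where O3P with ff19SB/OL3 can start dismantling a protein.

1. Examine component loadings, protein-only RMSD, zinc distances and snapshots, because frayed loops and ends also enlarge that plot.
2. Continue in fixed-charge water with zinc restrained, since it can escape there too.
3. Log interface and RNA tertiary contacts until the end. OPC may break them after an uneventful 500 ns.
4. Add matched ff14SB/OL3 runs in SPC/E. Evidence is sparse, and this reveals whether losses depend on the model.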